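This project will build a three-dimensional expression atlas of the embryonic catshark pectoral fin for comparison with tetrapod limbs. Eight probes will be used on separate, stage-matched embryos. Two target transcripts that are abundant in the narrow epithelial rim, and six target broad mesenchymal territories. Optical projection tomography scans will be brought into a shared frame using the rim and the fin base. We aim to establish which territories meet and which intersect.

The customary approach is to develop every probe in NBT/BCIP until it photographs well, but such dark stain masks the autofluorescence needed to locate the rim. The expected result is rim signal displaced into mesenchyme, creating false intersections, even though intuition suggests an outward shift and an empty band.

We will therefore detect both rim transcripts with peroxidase-linked antibodies and fluorescent tyramide, without glutaraldehyde. For the other probes, trial scans will identify a staining depth that leaves the anatomy intact. Thin-plate splines will be fitted to anatomy and then applied to signal. We will take the voxelwise median of at least four fins per probe, recognising that this cannot remove a shared bias.

Support for fluorescent detection is limited and comes from limb buds, so we will check it in fins by mapping two markers that sections show to be adjacent but separate. Intersections about as deep as theirs will be labelled unresolved. Whatever the detection chemistry, the atlas cannot reliably separate the rim from the tissue touching it, and expression there will be assigned from sections.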